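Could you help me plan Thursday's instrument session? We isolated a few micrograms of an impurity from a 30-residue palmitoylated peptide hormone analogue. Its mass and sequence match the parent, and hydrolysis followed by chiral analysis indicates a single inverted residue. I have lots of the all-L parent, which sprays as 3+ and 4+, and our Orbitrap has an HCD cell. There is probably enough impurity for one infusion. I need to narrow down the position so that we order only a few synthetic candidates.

Most people would first select 3+, reasoning that less mobile protons should preserve stereochemical differences, and feel reassured when the parent gives a complete ladder. That could waste your only infusion. In a long lipidated peptide, 3+ can fragment well without revealing a site that 4+ does reveal. The mechanism is unknown, and no ladder from the parent can test for it.

Spend the impurity on 4+. This advice rests on one comparable peptide and one instrument, so treat your result as provisional until a standard confirms it.

Before Thursday, run the parent twice independently and process it as described below. The differences should be near zero.

On the day, start at 20% normalised collision energy and collect about twenty spectra each of impurity and parent with identical settings. If any impurity remains, try 15% on both, because weaker signals can still give better contrast. Stay within 15–30%, as differences fade towards 40%.

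Assign b and y ions within 10 ppm, listing each fragment charge separately. Within each spectrum, divide every intensity by the sum of all matched fragments. Then concentrate on doubly charged y ions, which are far more informative than b ions or triply charged y ions. For each, compute ΔI as the impurity's mean normalised intensity minus the parent's, and use a t-test to compare it with replicate scatter.

Plot ΔI against cleavage position and pick the largest significant rise. Because y(n) forms by cleavage after residue 30 − n, a rise at y13 would suggest residue 17 or 16. The offset varies, so order epimers covering about three residues around those, and compare their profiles with the impurity's.

If nothing rises, do not conclude that the impurity is all-L. Inversions outside roughly the middle third may be invisible, and parent carried into the fraction dilutes any change.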